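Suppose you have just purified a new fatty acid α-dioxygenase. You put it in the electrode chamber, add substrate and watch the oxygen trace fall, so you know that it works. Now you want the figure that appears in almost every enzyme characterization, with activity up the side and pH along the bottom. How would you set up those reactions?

Many of you will say, "Use one universal buffer throughout." But these enzymes can be badly inhibited by phosphate and by sulfonates such as PIPES. Put one in your cocktail and it follows you across the whole axis, possibly biting harder in some places than others. A tolerant enzyme then looks fussy. So begin with three separate buffers, each tenth-molar: acetate at six, Tris–HCl from seven to nine, and glycine–NaOH from nine to ten. We know only a few of these proteins, so check yours by changing the buffer while holding pH fixed. If the rate moves, your buffer is shaping the curve.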